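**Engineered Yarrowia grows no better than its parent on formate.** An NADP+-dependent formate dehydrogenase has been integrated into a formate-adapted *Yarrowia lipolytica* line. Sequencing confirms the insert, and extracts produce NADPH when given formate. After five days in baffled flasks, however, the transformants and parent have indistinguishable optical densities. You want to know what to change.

Most people would try a stronger promoter, then discard the gene. Both moves overlook the possibility that the enzyme adds to formate's oxidative burden, offsetting its own benefit. This is not seen in every lab, so test your strain first.

1. Culture at least three clones of each strain with and without 10 mg/L butylated hydroxytoluene. Vortex it in from a 1,000-fold acetone stock, match the acetone in controls, and reduce the dose if the parent suffers.
2. Passage repeatedly alongside carbon-free controls, since reserves can fuel about two doublings.
3. Compute I = (treated transformant/treated parent)/(untreated transformant/untreated parent) from final biomass, with a log-scale confidence interval. The decisive pattern is I above one together with treated transformants outgrowing the treated parent. A shared boost does not count.
4. Stain for 30 minutes with 20 µM dichlorofluorescin diacetate, read at 485/535 nm and normalize to density. Masking predicts an elevated signal that protection lowers. A persistently high signal leaves the question open.
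5. Confirm any rescue by preculturing for six hours with 10 µM menadione to induce defenses. Then coexpress cytosolic superoxide dismutase or glutathione reductase, and recheck growth and staining.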